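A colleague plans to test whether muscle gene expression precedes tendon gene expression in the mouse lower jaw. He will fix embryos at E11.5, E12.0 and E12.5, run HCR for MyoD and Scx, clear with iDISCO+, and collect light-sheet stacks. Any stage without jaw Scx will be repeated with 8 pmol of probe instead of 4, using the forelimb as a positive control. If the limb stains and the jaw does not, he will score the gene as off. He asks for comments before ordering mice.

The scoring rule needs to change, because the E11.5 jaw passes both of his tests in an embryo whose face does express Scx. Doubled probe gives obvious limb and rib staining and no jaw signal, whereas confocal imaging of unfixed, fresh-frozen sections shows low Scx in facial mesenchyme at the same age. The limb control demonstrates that the reagents work. It cannot demonstrate that weak facial expression would be seen. As written, the plan would put MyoD first on the strength of an unreliable negative.

The fixed, intact tissue may limit detection, or the loss may come in clearing or imaging. With the cause undetermined, he should replace the whole procedure for the timing question, as follows.

1. Embed embryos in OCT without fixing them, freeze them, and cut cryosections through the lower jaw. Include every stage he would have scored as off, especially E11.5.
2. Carry out HCR on the slides for both MyoD and Scx, so that the two dates come from the same preparation.
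3. Image on a confocal microscope, with no clearing step.
4. Image a no-probe slide using the same settings, and count only signal that exceeds it. Verify that the signal is inside the lower jaw, as opposed to a neighboring part of the face.
5. State the earliest detection of each gene together with the method. Where the youngest stage is positive, give the onset as that stage or earlier.

Both genes are detectable in the face at E11.5, so his series may well begin too late to separate them. He should also describe any early signal as Scx expression, since it does not by itself prove that tendon cells are present.

I recommend keeping whole mounts for the E12.5 anatomy, dropping the extra-probe repeats, and adding E10.5 and E11.0 litters for sectioning.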